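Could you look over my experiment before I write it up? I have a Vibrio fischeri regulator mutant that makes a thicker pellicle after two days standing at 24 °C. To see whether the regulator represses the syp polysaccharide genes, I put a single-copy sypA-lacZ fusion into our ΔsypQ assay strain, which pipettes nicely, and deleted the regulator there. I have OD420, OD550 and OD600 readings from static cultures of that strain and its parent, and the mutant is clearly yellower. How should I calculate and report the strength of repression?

A deletion shared by two strains cancels out of their comparison only if it does not interact with the mutation being tested. Your readings describe the regulator in cells unable to make SYP polysaccharide. In that background, a regulator can appear to repress sypA about twofold while doing almost nothing in intact cells. Rebuilding the same strains would reproduce the discrepancy, so you need a different pair.

1. Put the same single-copy reporter into wild type and the regulator mutant, with every matrix gene intact. This matters most, because these strains supply your effect size.
2. Grow independent cultures of them alongside your two ΔsypQ strains, standing at 24 °C in your pellicle medium. Shaking can hide an effect.
3. Harvest pellicle and liquid together, disperse thoroughly, and read OD600 from the suspension you assay. If clumps remain, cross-check against total protein, since undercounted biomass inflates the stickier strain's activity.
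4. Calculate Miller units = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).
5. Report mutant divided by wild type for the intact pair, with a confidence interval and the absolute difference. A ratio close to one, with a tight interval, means no substantial transcriptional effect.
6. Treat the ΔsypQ pair as a test of genetic interaction. Run a two-way ANOVA on log activity, with regulator and sypQ status as factors. If the interaction interval is narrow and near zero, you can use the convenient strains for this promoter and condition. Otherwise, verify the genotypes and normalisation and keep the intact value.

The evidence for this distortion is limited to one regulator and promoter, its mechanism is unknown, and measurement error in sticky cultures is not fully excluded. Your four strains will show whether it affects you. If sypA barely responds, examine other outputs, such as the cellulose promoter, again in intact cells. A pellicle can need SYP without your regulator controlling its transcription.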